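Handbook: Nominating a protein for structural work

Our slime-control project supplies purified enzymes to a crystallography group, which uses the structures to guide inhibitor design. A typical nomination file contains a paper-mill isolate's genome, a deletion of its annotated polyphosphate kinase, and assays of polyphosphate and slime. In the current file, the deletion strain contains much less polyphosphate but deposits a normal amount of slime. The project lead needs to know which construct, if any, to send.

Choose the construct only after establishing whether any copy of the enzyme controls slime. One deletion cannot clear the whole family, because a minor contributor to the product pool may control the phenotype.

1. Inventory the enzymes. Search this genome by protein similarity for PPK1 copies and other producers, including PPK2, and identify the copy already deleted. Annotations can miss relatives. If there is only one producer, the existing negative result can stand.

2. Disrupt each copy, and measure slime even when polyphosphate is normal. This step matters most. In Acinetobacter baumannii, biofilm depends on the less active PPK1A, although polyphosphate levels depend mainly on PPK1B. Selecting by activity or depletion would send the wrong protein to crystallography. If all single mutants make normal slime, combine mutations to uncover redundancy.

3. Match phase variant and passage history, and compare fresh with passaged cultures. Either difference can imitate or hide a mutation's effect.

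4. Give the parent and all mutants vehicle or inhibitor. Gallein is a candidate, but verify it against each purified isoform, since it could miss one. Set the dose from dose-response and growth curves so that poor growth does not pass for slime control.

5. Fit slime = genotype + treatment + genotype × treatment by two-way ANOVA, with Tukey comparisons. A mutant lacking the relevant target should resemble the treated parent and show no further reduction. Confirm that it lies above the assay's floor. Further reduction points to another target, possibly a remaining copy.

6. Confirm by complementation or an independent allele, to exclude unrelated mutations. Nominate that isoform for that endpoint, and reject the family only when every copy has been covered.

Duplicate PPK1s appear rare, phenotypes usually track polyphosphate, and laboratories report mixed results. Check the pattern in the mill isolate before committing to a structure.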